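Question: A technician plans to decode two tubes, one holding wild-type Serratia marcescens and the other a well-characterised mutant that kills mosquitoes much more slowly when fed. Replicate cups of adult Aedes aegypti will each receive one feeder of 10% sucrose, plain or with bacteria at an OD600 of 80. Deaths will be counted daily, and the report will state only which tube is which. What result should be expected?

Model answer: The inoculum is also the sole drink, and an arrangement that limits a necessity can add its own casualties to a treatment's. That probably will occur here. Without clean water, both infected groups die earlier, and the mutant's hosts lose more days. The gap narrows, and the mutant appears more harmful than it otherwise would.

This would mislead anyone measuring the degree of attenuation, or asking whether the mutant is harmless. The technician, however, needs only the order, and withholding water compresses the difference between such strains while preserving their ranking.

One set of cups should therefore die first, probably mostly within several days, with the other following later. The assay can go ahead with one feeder per cup, and the tube giving shorter survival should be labelled wild type.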